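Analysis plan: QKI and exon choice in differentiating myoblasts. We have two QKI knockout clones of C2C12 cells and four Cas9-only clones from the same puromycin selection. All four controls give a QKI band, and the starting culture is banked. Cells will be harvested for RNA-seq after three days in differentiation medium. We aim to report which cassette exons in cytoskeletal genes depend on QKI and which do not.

Controls will be qualified before sequencing. A selected clone can give a band while making far less protein than its parent, so a comparison with the knockout may expose only the most sensitive exons. Replication would not reveal this. The evidence for such losses comes from one cell line, so we will measure our own.

1. We will differentiate the banked parental cells alongside all clones and quantify QKI on one blot against twofold dilutions of parental lysate, with loading and differentiation markers.
2. We will sequence the controls near the parental level, the knockouts and the parental cells.
3. We will calculate included/(included + skipped) for each exon and confirm several established targets by RT-PCR.
4. We will test key conclusions by acute depletion in parental cells and by graded rescue up to the parental level.

An unchanged exon will be called largely independent of QKI under these conditions if the controls match parental expression, known targets respond and depletion agrees. If every control is low, we will state that the clone comparison leaves regulation at normal levels open.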